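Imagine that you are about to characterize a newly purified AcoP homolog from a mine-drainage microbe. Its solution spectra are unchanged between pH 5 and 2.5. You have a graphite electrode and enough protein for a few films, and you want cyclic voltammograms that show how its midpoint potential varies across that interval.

A wave requires electron exchange with the surface, which folding alone cannot ensure.

1. Will the homolog respond at pH 2.5?

That needs testing. AcoP stays folded in acidic solution yet largely loses its graphite wave from pH 3.5 downward.

2. Which buffer goes last?

The most acidic does, because AcoP's loss appears, on slender evidence, to persist back at 4.8.

3. When can you reuse a film?

Reuse it when starting-buffer rescans match a control transferred at constant pH. Otherwise, try fresh films, lower the pH gradually and measure where waves remain stable.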